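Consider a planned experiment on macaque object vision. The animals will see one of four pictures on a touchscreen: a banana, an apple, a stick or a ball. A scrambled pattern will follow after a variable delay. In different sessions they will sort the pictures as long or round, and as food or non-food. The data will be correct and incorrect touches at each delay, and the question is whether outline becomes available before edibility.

Ordinarily one calibrates mean accuracy and compares tasks, which overlooks that a mask may hide some pictures better. In practised humans viewing 1, 3, 7 and 9 under O, T and X, the judgement grouping the hard items typically wins. In macaques, this needs checking.

Suppose picture i is seen at delay t with probability sᵢ = 1−exp(−(t/αᵢ)^β), and the animal otherwise guesses, correctly with probability g. Adding both routes gives accuracy sᵢ + (1−sᵢ)g.

If both long objects are hard, favouring "long" rescues most unseen trials. Favouring "food" rescues the banana but loses the stick. A gap can thus emerge from identical visibility across tasks. Such guessing is the likely account in humans, though shape may also need less information.

To estimate the terms, add detection with 50% blanks and run seven delays from chance to ceiling, about 100 trials per task each. Fit each animal's hits and false alarms with an α per picture, one for blanks, one β and a guessing rate per task. Refit with α per task. If the picture model's AICc is over 10 lower, conclude that the gap need not reflect processing. Otherwise, assign it no cause.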